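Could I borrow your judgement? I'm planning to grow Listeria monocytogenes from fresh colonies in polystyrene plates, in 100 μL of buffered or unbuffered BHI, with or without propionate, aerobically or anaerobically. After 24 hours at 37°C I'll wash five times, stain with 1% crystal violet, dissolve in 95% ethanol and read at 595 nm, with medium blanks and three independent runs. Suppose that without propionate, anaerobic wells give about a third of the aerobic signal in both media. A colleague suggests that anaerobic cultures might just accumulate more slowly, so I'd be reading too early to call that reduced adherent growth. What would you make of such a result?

Consider what the cells experience over that day. They leave a fresh colony for warm, glucose-containing BHI and, as oxygen disappears, rely on fermentation, which Listeria does readily. With a doubling time of roughly an hour, even a thousandfold increase takes about ten hours plus a short lag. Both sets should therefore spend many hours in stationary phase before you wash. For them still to be catching up at 24 hours, anaerobic cells would need to double only every two to three hours or have a very long lag, which is unlikely here. Surface accumulation can continue after growth stops, but tripling in spent medium is a lot to ask.

Fermenting cells also acidify their surroundings and get less biomass from their sugar. Finding the same deficit in buffered medium argues against acidity as the main cause. Lower final yield could well contribute, but that is a lower plateau, which waiting would not repair. The cells then meet air during washing, but a few minutes is little time to remodel an attached layer, and crystal violet stains them whether or not they remain active.

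I would read your result as reduced adherent growth under anaerobic conditions, with about a third as much wash-resistant, stainable biomass at 24 hours. The endpoint is reasonable, and I wouldn't expect a later reading to close the gap. If you also want to claim that each cell is less inclined to attach, read the culture density before washing to see how much of the difference follows overall yield.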